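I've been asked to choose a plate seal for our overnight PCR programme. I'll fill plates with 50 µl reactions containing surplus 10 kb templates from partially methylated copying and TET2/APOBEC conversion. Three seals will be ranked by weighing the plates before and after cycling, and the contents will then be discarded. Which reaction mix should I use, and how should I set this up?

These templates give me pause, because long DNA with so many converted bases can amplify badly in a conventional mix. No one knows the reason, but including 5-methyl-dCTP in the PCR can restore the yield. If I needed product, or were scoring seals by band intensity, leaving it out could spoil the job.

My measurement, though, is the mass of water that escapes. A well that makes no product loses water just as one that amplifies does, so even complete failure couldn't change the ranking.

I'll use our ordinary dNTPs in one master mix, prepare three plates per seal, and run the same programme and lid temperature for all. Then I'll weigh them at room temperature and choose the seal that loses least.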